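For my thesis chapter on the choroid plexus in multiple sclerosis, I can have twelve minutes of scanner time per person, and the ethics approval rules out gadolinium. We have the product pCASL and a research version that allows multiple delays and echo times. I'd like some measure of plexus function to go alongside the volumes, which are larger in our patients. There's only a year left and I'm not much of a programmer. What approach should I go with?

I would use the research sequence for multi-delay, single-echo pCASL, with plexus perfusion as your main outcome. Multiple delays separate flow from arrival time, and existing software can do the fitting.

1. Allow about nine minutes for ASL, one for M0 and the rest for setup. This assumes your structural scans are covered separately. If not, use four minutes for a 1 mm T1 and cut the ASL to six.

2. Start with a 1.8 s label and five delays of about 0.5, 1.0, 1.5, 2.0 and 2.5 s. Use a background-suppressed 3D readout near 3 mm isotropic, and an unsuppressed M0 with a TR of 8 to 10 s, because CSF recovers slowly.

3. Pilot on three to five people, taking each through the whole analysis before fixing the protocol. Keep caffeine intake and time of day consistent.

4. Reuse your volume masks, checking their alignment with the ASL, and fit with FSL's BASIL, which has a graphical interface. Ask your physicist to help set the tissue T1 and calibration once, since the defaults are meant for brain tissue.

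5. Correct for partial volume. This matters most, because a larger plexus is less diluted by CSF and can look better perfused through size alone. Labeled water also lingers in CSF, so the usual assumption of zero CSF signal can inflate plexus values, perhaps by 30%. Have your physicist script a regression before fitting: subtract arterial signal, then regress each delay on gray matter (including plexus), white matter and CSF fractions in 5×5 neighborhoods. Fit the gray matter signal. The size of the bias is uncertain, so check that any group difference holds with and without CSF, and survives adjustment for plexus volume, age and sex.

Report perfusion per 100 g, arrival time and total flow, since an enlarged plexus could have lower perfusion yet receive more blood overall. Describe these as measures of blood supply, as they do not measure CSF secretion. The CSF coefficient cannot measure exchange either, because it absorbs arterial signal.

If the pilot is still unreliable after a month, fall back on the product pCASL with a 1.8 s label and 2 s delay, accepting some sensitivity to arrival time. Multi-echo ASL with echo times around 1.3 to 1.8 s gets closer to blood to CSF water exchange, but the signal is weak and the modeling specialized, so I would choose it only if a collaborator already has it working.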